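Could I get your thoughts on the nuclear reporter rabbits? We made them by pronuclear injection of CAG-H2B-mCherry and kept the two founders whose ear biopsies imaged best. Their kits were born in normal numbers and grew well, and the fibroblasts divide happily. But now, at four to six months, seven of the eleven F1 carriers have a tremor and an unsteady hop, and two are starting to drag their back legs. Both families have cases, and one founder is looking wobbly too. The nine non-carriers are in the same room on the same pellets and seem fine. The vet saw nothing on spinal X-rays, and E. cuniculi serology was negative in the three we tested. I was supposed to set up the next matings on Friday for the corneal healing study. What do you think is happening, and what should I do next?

I think the transgene is causing progressive neurological disease, and I'd cancel Friday's matings. In pigs, CAG-driven tagged H2B can cause axonal degeneration months after birth despite healthy fibroblasts and newborns, probably through overexpression. Your rabbits fit that pattern, and choosing the brightest founders may have selected harmful levels. Two affected families argue against an insertion site effect, and healthy non-carriers make diet or infection unlikely. Tagged H2B could accumulate in neurons while dividing fibroblasts dilute it, though that mechanism needs testing.

1. Get the vet back today to assess pain, bladder function and feeding, and agree humane endpoints. The two dragging their legs may need euthanasia. Provide padded flooring and score all carriers daily.
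2. Report this to your ethics committee as an unexpected harmful phenotype.
3. Arrange necropsies with a non-carrier control, without delaying euthanasia. Collect fixed and frozen brain, cord, nerve and muscle, plus eyes. Degeneration in white matter axons or bright neurons would support toxicity, whereas granulomatous inflammation would reopen E. cuniculi.
4. Compare expression and copy number with severity, remembering that the four unaffected carriers may yet develop signs.
5. Bank fibroblasts and sperm if you want to preserve the lines.

I wouldn't use these carriers for corneal healing, since it depends on intact innervation. Wild-type rabbits with fluorescein staining and in vivo confocal microscopy would keep the study moving. If you need nuclear tracking, try local lentiviral labelling or, longer term, a single-copy reporter restricted to corneal epithelium.

For a ubiquitous replacement, knock promoterless IRES-H2B-mCherry into the ACTB 3′ untranslated region and keep it heterozygous. That should give lower but ample signal, whereas CAG at a safe harbour could still make too much protein. No safe level is established in rabbits, so monitor gait in founders and offspring well beyond six months before expanding the colony.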